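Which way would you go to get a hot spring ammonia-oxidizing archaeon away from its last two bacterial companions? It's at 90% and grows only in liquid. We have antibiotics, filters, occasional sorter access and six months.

I would use antibiotics to reduce the bacteria, then dilution to extinction to finish, with the sorter as a parallel attempt. At 90%, dilution has good odds, provided you replace what the companions supply, which is often peroxide removal.

1. In the first two weeks, secure backup cultures and identify both bacteria by 16S sequencing to guide antibiotic choice. Test 0.1 to 1 mM pyruvate as a peroxide scavenger, and add vitamins. Catalase avoids feeding the bacteria, but needs replenishing at high temperature.

2. Try a 0.45 µm filter if microscopy shows the archaeon is smaller than its companions. Keep this step only if the ratio improves, and expect a longer lag.

3. Over the next six weeks, test kanamycin, streptomycin and ampicillin separately at 50 to 100 µg/mL, beside an untreated control. Give the best treatment two passages, redosing as needed because heat destroys some antibiotics quickly, especially ampicillin.

4. By month three, count an active culture and dilute to about 10, 1 and 0.3 cells per tube, with 20 to 30 tubes each and a few at 100 as insurance. Use 0.5 mM ammonium, your scavenger and no antibiotics. Seal against evaporation, incubate dark and static, and screen for nitrite for at least eight weeks.

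5. When the sorter is available, deposit 1, 10 and 100 unstained cells per vessel using scatter. Favour this route if the populations separate clearly, though sorting can reduce viability.

6. Reserve the last two months for confirming purity over about three antibiotic-free transfers. Use microscopy, bacterial 16S PCR with extraction blanks, dilute organic media at growth temperature and, finally, deep sequencing.

If only contaminated tubes grow, suspect dependence and repeat with 10 to 50% spent medium passed through a 0.1 µm filter. Including this in half the first series could save you two months. Keep any line that has lost one companion, since it makes a much easier starting point for the next round.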